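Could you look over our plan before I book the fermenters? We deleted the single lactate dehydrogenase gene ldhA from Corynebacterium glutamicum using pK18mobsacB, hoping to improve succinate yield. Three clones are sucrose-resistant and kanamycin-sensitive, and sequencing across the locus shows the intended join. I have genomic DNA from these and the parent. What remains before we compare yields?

Your clones arose through integration and excision, yet nothing you measured looks for ldhA outside its original site. In Bacillus subtilis, this route can leave a displaced gene copy despite a perfect junction. The evidence is slight and does not cover Corynebacterium, but checking is cheap.

Run PCR with both primers in unique sequence inside the deleted segment. Require a band from the parent, none from water, and successful amplification of another locus from each clone. Ferment clones lacking both the internal product and, by PCR, the backbone. Repurify positives and reject those that stay positive.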